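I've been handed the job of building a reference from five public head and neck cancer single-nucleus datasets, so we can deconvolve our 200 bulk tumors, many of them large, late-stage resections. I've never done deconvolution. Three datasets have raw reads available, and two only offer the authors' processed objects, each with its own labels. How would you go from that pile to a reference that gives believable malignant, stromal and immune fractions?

I'd build one consistently labeled reference from raw counts and run BayesPrism, which accommodates patient-specific malignant expression.

Reprocess the three read sets with introns included and your bulk gene annotation, then remove ambient RNA and doublets per sample. Extract raw counts from the other two and match gene IDs. If either has only normalized values, keep it for checking labels.

Filter gently and inspect what you discard. Large, late-stage tumors contain hypoxic, dying and keratinizing cells that routine QC can remove, and their bulk signal gets misassigned if the reference lacks them. In necrotic samples, a 5% mitochondrial cutoff can discard many malignant nuclei, so try a ceiling near 50% and subcluster the high-mitochondrial ones. They may also be preparation damage, so keep only groups with adequate counts and clear lineage markers or tumor copy number changes. The processed objects may have lost them already. Check stage, site and HPV coverage too.

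Inspect unintegrated clusters, then use Harmony for labeling only, aiming for about ten broad types, including muscle and salivary cells where present. Separate malignant from normal epithelium with inferCNV per patient. Give BayesPrism unnormalized counts, with each patient's malignant cells as a separate state.

Nuclear and bulk RNA differ substantially, so use protein-coding genes and drop mitochondrial, ribosomal and strongly discordant ones. CIBERSORTx with S-mode correction is a good alternative if platform bias persists.

Test on pseudobulks from a held-out dataset, then compare your real tumors with DNA purity or pathology estimates, checking necrotic cases separately, with and without the high-mitochondrial nuclei in the reference. Expect agreement in ranking more than absolute values, because you are estimating RNA shares, which understate lymphocyte numbers.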